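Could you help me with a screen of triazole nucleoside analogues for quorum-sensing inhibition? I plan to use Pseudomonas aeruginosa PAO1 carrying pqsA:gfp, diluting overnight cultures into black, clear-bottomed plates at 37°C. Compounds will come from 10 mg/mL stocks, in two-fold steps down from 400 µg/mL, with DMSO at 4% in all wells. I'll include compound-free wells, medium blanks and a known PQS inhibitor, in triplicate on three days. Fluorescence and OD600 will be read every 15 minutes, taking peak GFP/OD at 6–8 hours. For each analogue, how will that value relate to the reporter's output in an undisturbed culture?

The detail that stands out is the 4% DMSO. That is roughly 0.56 M, and at a few percent DMSO can dampen quorum-regulated output in P. aeruginosa even when growth looks fairly normal. It can also slow growth enough to move the pqsA peak relative to your 6–8 hour window. Dividing by OD600 corrects for cell density, but not for lower expression per cell.

Matching the solvent across wells does protect the comparison between compound and vehicle, so DMSO alone won't create hits against that control. However, you are asking about an undisturbed culture, and your plate doesn't contain one, because the compound-free wells also carry 4% DMSO.

Each analogue's value will therefore reflect compound and solvent together. I would expect it to fall below the undisturbed output even for an inactive analogue, although the size of the shift has to be measured in your strain and medium. A depressed baseline would also narrow the assay window, and DMSO could change compound uptake, so percentage inhibition may not carry over to solvent-free conditions. The known inhibitor will show whether the reporter still responds, but it can't supply the missing baseline.

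Before screening, run the reporter at 0, 0.5, 1, 2 and 4% DMSO, comparing the full GFP and growth curves. Use the highest level that leaves both essentially unchanged, which will probably be 1% or less. At 1%, your present stocks give a top dose of 100 µg/mL, and reaching 400 µg/mL would need 40 mg/mL stocks, if solubility allows.

Then include both DMSO-free and matched vehicle wells on every plate. Calculate each analogue's inhibition against the vehicle wells, and report the vehicle against the DMSO-free wells, so that you can see how much of any drop belongs to the compound.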